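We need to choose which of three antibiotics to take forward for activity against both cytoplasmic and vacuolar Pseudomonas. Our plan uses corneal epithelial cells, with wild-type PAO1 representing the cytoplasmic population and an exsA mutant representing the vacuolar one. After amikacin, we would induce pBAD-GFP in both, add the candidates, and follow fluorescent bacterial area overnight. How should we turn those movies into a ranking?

First make sure your cytoplasmic group really is cytoplasmic. Fewer PAO1 bacteria spread there with induced pBAD-GFP than with a type III secretion system (T3SS) reporter, and that induction lowers effector secretion in broth. My bet is that it holds the system back inside cells as well, leaving your two groups more alike than you intend. A drug that works in just one compartment could then be misranked.

Use T3SS-promoter GFP in wild type. The mutant stays in vacuoles and cannot express that reporter, so as a first try I'd keep its pBAD-GFP and add 1% arabinose 30 to 45 minutes after amikacin.

Analyze invaded cells only, and confirm location in the images. For each strain, divide the fold change in bacterial area under each drug by the fold change in its own vehicle control. Wild-type values will describe T3SS-expressing bacteria, and fading could mean that expression has stopped, so confirm killing with viable counts.

Relabel wild type first, then advance the drug that performs best in its weaker compartment.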